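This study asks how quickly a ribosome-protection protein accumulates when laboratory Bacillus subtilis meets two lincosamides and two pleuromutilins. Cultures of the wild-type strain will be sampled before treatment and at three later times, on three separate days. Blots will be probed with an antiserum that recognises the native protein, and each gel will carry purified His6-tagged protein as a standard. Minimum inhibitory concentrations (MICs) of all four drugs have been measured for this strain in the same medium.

The usual approach is to set exposures from wild-type MICs, which can mislead when the cultures make a tagged version of the resistance protein. Tagging may weaken protection against one compound while sparing its nearest relative. Such work needs parent, tagged and knockout MICs for every drug, with doses taken from the tagged strain.

Here, the only tagged protein is the standard loaded on the gel. The treated cells make the native protein and are the same strain whose MICs were measured. We will therefore use the existing values without a three-strain comparison.

For each drug, we will run a pilot dilution series below its MIC, recording growth curves and blotting matched samples. We will select a concentration that gives clear induction with little growth inhibition, then run the time course beside a solvent control.

Bands within the linear range of detection will be normalised to total lane protein and scaled to the standard. We will report abundance against time for each drug, treating each day's culture as one biological replicate.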